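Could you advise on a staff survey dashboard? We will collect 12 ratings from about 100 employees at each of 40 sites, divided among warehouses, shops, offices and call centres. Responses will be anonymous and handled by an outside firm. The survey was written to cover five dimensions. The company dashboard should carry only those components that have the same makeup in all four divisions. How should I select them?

Fear of the manager is the first thing most people would ask about, but anonymous outside collection deals with that about as well as anything can.

I would concentrate on the fact that you must decide whether patterns are equal when you can only estimate them. Let each dataset produce its own description, and each will include some chance detail and divide up the variation in its own way. The descriptions will disagree even where their sources agree.

For you, that would happen with a PCA per division. A workload component common to everyone could pick up noise, plus a little of a shift-work component peculiar to warehouses. You would drop a useful measure from the dashboard.

Don't select by the customary Tucker congruence of .95, then. Separate PCAs frequently fall below it for perfectly shared components, even when rotated for the best possible match, so .89 is poor grounds for exclusion. Standardize within sites and run one simultaneous component analysis in which some components have identical loadings throughout and the others belong to each division. Try zero to five division-specific components, plot explained variance, and find where further freedom stops paying. Check that different starts agree, and examine the neighbouring solutions, because similar specific components can pass as common. Then rotate the common block by itself and put those components on the dashboard.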